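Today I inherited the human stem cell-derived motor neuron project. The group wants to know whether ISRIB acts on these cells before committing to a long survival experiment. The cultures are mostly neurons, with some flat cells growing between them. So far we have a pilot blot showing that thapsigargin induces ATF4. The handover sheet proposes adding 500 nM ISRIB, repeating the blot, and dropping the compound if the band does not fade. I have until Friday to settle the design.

That rule could make me discard an active drug. In rat cortical neurons under 100 nM thapsigargin, 500 nM ISRIB can bring back some protein synthesis with hardly any loss of ATF4, even as ATF4 falls in neighboring cells. The evidence is thin and labs disagree, so I must measure both outputs afresh in our human cells.

First I'll titrate thapsigargin, since ISRIB's effect may depend on how strong the stress is. At each dose I'll compare vehicle, stressor, stressor plus 500 nM ISRIB, and stressor plus 2 µM GSK2606414. The PERK inhibitor tells me whether ATF4 can be suppressed here, though it cannot stand in for ISRIB. In parallel, I'll verify that our ISRIB blocks ATF4 in HEK293 cells given 100 nM thapsigargin.

The essential addition is translation in individual neurons. Five hours into treatment, I'll give a 30-minute pulse of 50 µM homopropargylglycine in methionine-free medium, then fix, attach a fluorophore by click chemistry, and measure MAP2-positive cells. Cycloheximide wells will show the signal without protein synthesis.

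Those flat cells could contribute an ISRIB-sensitive signal to a lysate. I'll therefore co-stain ATF4 and MAP2 at about 6 and 24 hours, subtract background, and score nuclear ATF4 separately in MAP2-positive and MAP2-negative cells. I'll also blot for CHOP and heme oxygenase 1 to see whether the downstream response persists.

For every readout, I'll compute the fraction reversed as (stressor − stressor with drug)/(stressor − vehicle). Zero means no reversal, and one means a return to baseline.

If translation partly recovers while ATF4 reversal stays near zero, I'll report ISRIB as active but selective. If both reverse, our neurons don't separate the outputs at that dose. If neither does despite working controls, I have grounds to doubt its usefulness under those conditions. Any later survival benefit would not by itself show that preserved ATF4 caused it.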